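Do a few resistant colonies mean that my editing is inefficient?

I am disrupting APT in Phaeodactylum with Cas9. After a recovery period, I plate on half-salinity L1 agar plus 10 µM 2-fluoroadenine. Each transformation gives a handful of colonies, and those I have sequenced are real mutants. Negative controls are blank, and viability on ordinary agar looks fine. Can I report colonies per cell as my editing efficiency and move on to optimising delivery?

That figure would blame delivery for mutants that may have been made and then lost on the plate. Colony counts reflect both editing and recovery, and your medium lacks something that substantially improves recovery, namely adenine at 5 µg/ml.

Keep the drug at 10 µM and add the adenine before changing anything else. You might fear that it will rescue unedited cells, but selection stays effective. You might also reject it because it inhibits wild type, or because knockouts have no APT to salvage it. Both facts are true, yet it helps anyway, for reasons that are unresolved.

There is little evidence on how large a gain to expect, so find out in your next transformation. After roughly two days without selection, put half on your current agar and half on the supplemented version. Treat a no-guide sample identically. Wait at least fourteen days, restreak, check both alleles, and calculate the following for each medium:

Yield = colonies × fraction confirmed as edited ÷ cells plated.

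Report this as recovered knockout yield, and keep adenine out of routine wild-type cultures.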